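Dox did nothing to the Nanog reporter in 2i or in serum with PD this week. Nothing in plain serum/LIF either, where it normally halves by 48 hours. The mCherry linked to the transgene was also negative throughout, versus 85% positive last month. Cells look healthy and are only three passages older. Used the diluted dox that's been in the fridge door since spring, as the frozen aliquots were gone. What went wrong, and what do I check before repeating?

The old dox has almost certainly gone off, as dilute solutions don't last months in a fridge. Losing mCherry too means the transgene wasn't induced, and complete silencing within three passages is unlikely.

1. Make fresh stock from powder at 1 mg/ml in water, filter it, and freeze single-use aliquots at minus 20°C, protected from light.
2. Compare fresh dox at your usual dose, old dox and no dox. Read mCherry at 24 hours, including known red cells to check detection.
3. If fresh dox restores roughly 85% positivity, repeat the experiment.
4. If it doesn't, suspect silencing or a line mix-up. Thaw an earlier vial, apply the appropriate selection and retest.

This week's results say nothing about the transgene's effect in 2i or PD, so repeat those too.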